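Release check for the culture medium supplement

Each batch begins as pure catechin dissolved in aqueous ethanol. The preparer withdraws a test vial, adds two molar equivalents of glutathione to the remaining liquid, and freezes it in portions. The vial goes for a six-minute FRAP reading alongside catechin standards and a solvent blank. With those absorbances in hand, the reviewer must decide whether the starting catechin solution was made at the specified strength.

Most people would simply read the concentration off the standard curve, and here that is correct.

1. Confirm the sampling order. A twofold excess of thiol can roughly double a phenol's FRAP colour despite giving little itself, which would warrant mercury(II) masking. This vial was withdrawn before glutathione went in, so it needs none.
2. Subtract the blank from every reading to remove background colour.
3. Interpolate on the catechin curve and correct for dilution, because vial and standards contain the same single reductant.
4. Accept the starting solution if it meets specification.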